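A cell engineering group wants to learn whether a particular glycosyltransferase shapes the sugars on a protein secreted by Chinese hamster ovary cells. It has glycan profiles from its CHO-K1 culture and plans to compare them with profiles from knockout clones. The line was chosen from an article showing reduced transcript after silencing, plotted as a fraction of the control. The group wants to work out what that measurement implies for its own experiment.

The plot shows a fraction, so starting abundance has cancelled out. If silencing leaves fA transcripts from an initial A, the result is fA/A = f, however tiny A is. Sequencing retains that information, because reads accumulate roughly in proportion to abundance, length and depth. Dividing out depth gives 1,000,000 × gene counts / protein-coding counts, an order-of-magnitude estimate. Calculate this for untreated CHO-K1 samples from several unrelated studies. Values consistently below one, with Tbp well detected, suggest there is little to remove. Begin editing only in a stock with confirmed expression.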